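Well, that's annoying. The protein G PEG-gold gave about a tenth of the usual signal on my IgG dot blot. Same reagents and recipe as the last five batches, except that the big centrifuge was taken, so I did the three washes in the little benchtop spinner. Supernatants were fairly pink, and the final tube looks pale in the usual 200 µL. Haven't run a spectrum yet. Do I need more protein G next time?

No, keep the protein G the same. Pink supernatants and a pale final tube suggest that you discarded most of the gold during the washes, because the little spinner didn't pellet it fully. Losing just over half at each of three washes would leave about a tenth.

Run the spectrum against a good batch. If the peak has the usual position and shape but is much lower, you simply have fewer particles. Repeat a blot at matched optical density, using a smaller volume if necessary, and the signal should be comparable. A broadened or red-shifted peak would indicate aggregation, while a normal peak with weak binding at matched density would be the reason to revisit the coupling.

Next time, use the big centrifuge or match its g-force rather than its rpm. If the spinner is all you have, spin for longer, until the supernatant is nearly colourless, though a mini spinner may never manage small gold particles.

If you still have the supernatants, spin them properly and wash the recovered gold as usual to remove free protein G, which would compete on the blot.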